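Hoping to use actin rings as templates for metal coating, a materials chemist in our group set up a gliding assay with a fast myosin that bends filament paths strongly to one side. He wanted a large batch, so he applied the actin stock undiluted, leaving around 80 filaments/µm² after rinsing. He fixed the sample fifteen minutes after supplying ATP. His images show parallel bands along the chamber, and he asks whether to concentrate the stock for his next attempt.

He should dilute it. His bands are probably streams laid down along the filling direction, and dense packing appears to stop filaments from turning out of them into rings. More material therefore yields fewer templates, and postponing fixation recovers only some.

I recommend roughly 15 filaments/µm², just enough for coordinated motion. He can start from 2.4 µM actin and confirm coverage by dividing a fluorescent tracer count by area and tracer fraction. Rings should mature in around ten minutes, but this guidance comes largely from one myosin, so he should watch a chamber live before fixing.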